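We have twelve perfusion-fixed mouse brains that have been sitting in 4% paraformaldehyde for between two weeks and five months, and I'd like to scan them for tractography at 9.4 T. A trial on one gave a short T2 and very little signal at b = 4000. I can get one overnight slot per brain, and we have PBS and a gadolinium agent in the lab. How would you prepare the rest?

I'd wash them thoroughly in PBS, because residual fixative shortens T2 and rehydration recovers much of it. Move all twelve out of paraformaldehyde now, into about 50 mL each at 4 °C. Wash for two to three weeks, changing daily at first and then twice weekly. Add 0.02% sodium azide if available.

For the final week, add about 1 mM gadolinium. It shortens T1, allowing a shorter TR and more averaging, but also shortens T2, so keep it low. Scan in Fomblin or Fluorinert if you can get some, otherwise PBS, after removing bubbles and allowing a few hours to reach bore temperature.

Start with a 3D spin echo using a segmented EPI readout, 150 µm voxels, TR around 250 to 400 ms, minimum TE (ideally under 30 ms), 30 to 60 directions and several b = 0 volumes. Keep b = 4000, since diffusion is much slower in fixed tissue.

Before committing the slots, measure T1 and T2 in the washed trial brain and the longest-fixed one. If T2 remains below roughly 20 ms, wash longer with less gadolinium. If signal is still poor, use 200 µm voxels and b = 3000 throughout. Washing won't reverse cross-linking, so record fixation time as a covariate and check that it isn't confounded with group.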